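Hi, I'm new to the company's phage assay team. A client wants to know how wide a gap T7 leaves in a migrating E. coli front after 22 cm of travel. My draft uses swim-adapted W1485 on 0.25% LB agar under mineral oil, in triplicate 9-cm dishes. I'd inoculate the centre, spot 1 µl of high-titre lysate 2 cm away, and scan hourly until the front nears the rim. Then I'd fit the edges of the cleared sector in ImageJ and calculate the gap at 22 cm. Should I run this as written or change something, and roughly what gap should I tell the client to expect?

Our dish gives the front about 4.5 cm of travel, only 2.5 cm of it after meeting the phage. The client's front travels 20 cm beyond that meeting, so we would be assuming that the first few hours set the pattern for a journey eight times longer.

Much of the setup is sound. Oil limits drying, swim-adapted cells should move at a fairly steady speed, and hourly scans will locate the edges well enough. Variation in spot placement will show up in the triplicates. All three dishes stop equally early, though, so they could agree beautifully on a shape that does not last.

What keeps the gap open? T7 barely diffuses on this scale, so it advances by riding in infected cells, which it soon kills. Early on, our concentrated spot destroys part of the front and leaves a widening shadow. Further out, that widening depends on infection keeping up at the two cut ends. Meanwhile, the agar ahead of the gap holds unused nutrients and little phage, so chemotaxis draws healthy cells inward from both sides. A longer run also gives any motile resistant cells more time to spread there.

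Both effects could turn an opening wedge into an enclosed clear patch with a continuous front beyond it. Lines fitted to the early edges would then predict many centimetres where there is no gap at all, and better fitting could not reveal the mistake.

Let's change the vessel and measure the gap directly at 22 cm, using triplicate wide trays about 30 cm long with the same agar and oil. Tell the client we provisionally expect the front to close up, leaving little or no gap. That forecast is only somewhat more likely than not, but we can be confident that 9-cm dishes cannot supply the number.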